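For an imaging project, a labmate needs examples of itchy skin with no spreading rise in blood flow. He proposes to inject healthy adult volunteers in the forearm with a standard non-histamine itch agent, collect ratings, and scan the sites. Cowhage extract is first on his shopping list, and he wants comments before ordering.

Cowhage is most people's first choice, but its vasodilation stays local only on spicules. Injected, it flares over about tenfold the area.

His report can say that injected cowhage likely recruits mechano-insensitive C-fibres, which widespread flare requires. Asserting that injection depth explains this would overreach, since more material reaching more endings could also account for it.

Injected β-alanine or BAM8-22 usually itches without widespread flare, and 50 µL of 0.04 mg/mL BAM8-22 is one practical dose. He should order one of those and verify each example against its scan and ratings.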